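Sorting by one property pools everything that happens to share it, and the pool usually takes the name of whatever was sought.

On sucrose gradients, unfinished bacterial ribosome subunits form an extra peak. Long, cold exposure to vancomycin, a cell-wall antibiotic, can put a particle in the same place, possibly through cell lysis, inviting a false diagnosis of blocked assembly.

In sequencing, antiviral small interfering RNAs are recognised by their length of 21–23 nucleotides. In tissue infected with the virus LCMV, other fragments, probably ends of viral messages, enter that window and swell the count.

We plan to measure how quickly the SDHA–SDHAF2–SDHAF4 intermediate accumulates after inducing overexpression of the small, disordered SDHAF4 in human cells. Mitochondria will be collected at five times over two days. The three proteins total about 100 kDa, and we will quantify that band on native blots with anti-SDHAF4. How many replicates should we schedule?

The band, like the peak and the length window, is a location being treated as an identity. Its possible intruder is a self-oligomer of SDHAF4, running alongside what is probably SDHA–SDHAF2. Unlike the earlier targets, this one may also lie outside the window, because SDHA complexes containing SDHAF4 can migrate near 150 kDa. Replication could therefore yield a precise time course of unbound protein.

Reported positions conflict, so schedule a calibration first. Run dilutions of each purified component on native and SDS gels, looking for a ladder that SDS reduces to one band. Run verified, reconstituted complexes beside an induced extract, keeping them at 4 °C, since the ternary complex loses SDHAF2 overnight at 25 °C. Probe full lanes for each protein, and check that co-precipitation tracks the chosen band. If SDHA–SDHAF4 shares that position, follow the SDHAF2 signal there, which marks the ternary complex, and calculate replicate numbers from the variability of that measurement.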